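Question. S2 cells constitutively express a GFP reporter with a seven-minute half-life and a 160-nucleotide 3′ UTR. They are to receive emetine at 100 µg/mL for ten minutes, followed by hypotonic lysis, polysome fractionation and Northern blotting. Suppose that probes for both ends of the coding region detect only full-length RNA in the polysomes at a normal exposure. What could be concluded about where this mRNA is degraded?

Model answer. Ribosome runoff during harvest is the usual suspect, but emetine arrests elongation irreversibly and so excludes it.

More important, the measurement is made at steady state. When losses are continuously made good, each form of a molecule is represented according to how long it lasts, and a quick step is barely visible even if every molecule passes through it. Transcription here maintains the full-length pool, whereas fragments exist only briefly. The result would show that intact reporter sediments with polysomes, but would leave the site of decay open. Inferring that it must leave ribosomes before being degraded would risk a false negative.

A better test withholds new transcripts for about one half-life before freezing ribosomes, thereby enriching molecules already partway through decay. Add actinomycin D to 5 µg/mL, follow after seven minutes with emetine at 100 µg/mL, and harvest after ten minutes in both. Include a shorter interval and the original treatment, and confirm that the polysome profile is unaffected. Shortened polysomal RNA that hybridizes only to the 3′ probe would support 5′ to 3′ decay behind ribosomes.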